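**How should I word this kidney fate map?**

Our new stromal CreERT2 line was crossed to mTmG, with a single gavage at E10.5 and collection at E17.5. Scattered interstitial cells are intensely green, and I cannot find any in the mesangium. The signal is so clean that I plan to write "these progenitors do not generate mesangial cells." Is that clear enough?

**Best answer:** That sentence could erase a real lineage. An inefficient reporter can light up one compartment and miss another, and Rosa26 reporters can differ more than tenfold in recombination after one dose, regardless of brightness.

Breed driver heterozygotes to R26R-EYFP/mTmG mates so that embryos with either reporter share the same exposure. In several litters, compare the labeled percentage of live kidney cells, because a new driver has no established ranking. Then examine the mesangium with the better recombiner, using anti-GFP. For now, write "not detected, although limited recombination leaves a contribution possible."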